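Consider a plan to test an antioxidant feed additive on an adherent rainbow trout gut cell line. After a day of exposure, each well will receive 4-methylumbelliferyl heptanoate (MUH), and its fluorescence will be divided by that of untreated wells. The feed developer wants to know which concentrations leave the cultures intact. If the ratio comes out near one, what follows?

Esterases generate the signal. Within the linear range, fluorescence is proportional to cell number N times activity per cell a. With zero marking untreated wells:

F/F₀ = (N/N₀) × (a/a₀).

A ratio of one therefore implies unchanged cell number only if activity per cell is constant and the response is linear. Fluorescence from those wells cannot verify either condition.

We need a measure independent of esterases. Sulforhodamine B (SRB) provides one, S, which follows attached protein. The two do diverge in human glioblastoma cells: after 24 hours in 4 mM dehydroascorbic acid, F/F₀ stays near one while S/S₀ can sink to around a half. Whether trout cells and this additive behave similarly is not established, so measure both ratios in the same wells.

Read MUH, wash twice at once with cold phosphate-buffered saline, fix at 4 °C in 10% trichloroacetic acid for 30 minutes, and stain with SRB. Report 100 × F/F₀ beside 100 × S/S₀, looking hardest at the top concentration. When the first is flat and the second falls beyond replicate scatter, conclude that the additive reduces attached cell protein.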